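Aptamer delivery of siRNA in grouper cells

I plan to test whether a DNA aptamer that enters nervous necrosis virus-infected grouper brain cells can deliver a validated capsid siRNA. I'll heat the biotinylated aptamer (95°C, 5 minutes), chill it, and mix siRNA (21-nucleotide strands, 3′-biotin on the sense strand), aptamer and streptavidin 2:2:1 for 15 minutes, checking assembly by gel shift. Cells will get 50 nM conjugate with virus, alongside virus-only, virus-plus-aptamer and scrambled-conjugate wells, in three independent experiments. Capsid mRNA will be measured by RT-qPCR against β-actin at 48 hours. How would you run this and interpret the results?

The mixture supplies four biotins per streptavidin tetramer, so loading is the first concern. Binding should finish well within 15 minutes, and random occupancy leaves roughly 88% of tetramers carrying both components, with about 6% lacking aptamer and 6% lacking siRNA. That loss is minor, provided the oligonucleotides are premixed before streptavidin is added.

Supply must also outlast degradation and poor endosomal escape. Assuming 0.5 mL and 100,000 cells, 50 nM provides roughly 100 million conjugates per cell, against the hundreds to thousands of cytosolic siRNAs needed. Uptake will therefore limit delivery before the supply runs out. Serum nucleases act over hours, and the aptamer's target may take hours to appear, so delivery may lag behind replication. This favours partial knockdown, although even 90% degradation would leave a large numerical excess.

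Finally, the aptamer or streptavidin complex could hinder infection directly, since it arrives with the virus. The aptamer-only and scrambled-conjugate wells measure that contribution.

The plan can run as written. Heat only the aptamer, assemble with RNase-free reagents, and confirm that little free siRNA remains on the gel. Compare capsid RNA primarily with the scrambled conjugate, checking that cell loss has not greatly shifted β-actin. Successful delivery should give a partial reduction, with a normalised delay of one to two cycles meaning roughly 50–75% less RNA. Equal reductions across aptamer-containing wells would indicate inhibition without silencing, while no reduction would point first to insufficient cytosolic delivery. Attributing uptake specifically to the aptamer additionally requires capsid siRNA conjugated to a non-binding DNA.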